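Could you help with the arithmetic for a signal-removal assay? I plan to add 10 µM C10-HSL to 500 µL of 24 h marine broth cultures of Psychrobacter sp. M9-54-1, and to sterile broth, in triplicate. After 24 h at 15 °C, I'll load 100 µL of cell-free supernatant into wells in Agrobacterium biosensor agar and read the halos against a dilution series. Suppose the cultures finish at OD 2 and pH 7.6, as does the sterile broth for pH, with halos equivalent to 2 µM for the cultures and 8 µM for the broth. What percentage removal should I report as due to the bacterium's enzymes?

The sterile broth loses 2 µM without any cells, so the question is whether anything besides enzymes could explain the further drop from 8 to 2 µM.

Alkaline conditions open the lactone ring, but both arms finish at pH 7.6 at the same temperature. The cultures would need roughly seven times the control's hydrolysis rate, meaning almost a full pH unit higher throughout. That is unlikely in already grown cultures ending at the control's pH.

C10-HSL is also hydrophobic. Losses to tubes and filters should be shared, but signal absorbed by cells leaves with the pellet. At OD 2, you have roughly 0.1 mg of lipid per mL. With a rough membrane partition coefficient of 100 to 1,000, that would hold about 1 to 10% of the signal, far short of three quarters. Heat-killed cells would let you check this small contribution.

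Report about 75% removal relative to the sterile control, calculated as (8 − 2)/8, which is reasonably attributed to enzymatic activity. Give the underlying figures too: total loss was 80% in cultures and 20% in broth, a difference of 60 percentage points of the starting dose.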